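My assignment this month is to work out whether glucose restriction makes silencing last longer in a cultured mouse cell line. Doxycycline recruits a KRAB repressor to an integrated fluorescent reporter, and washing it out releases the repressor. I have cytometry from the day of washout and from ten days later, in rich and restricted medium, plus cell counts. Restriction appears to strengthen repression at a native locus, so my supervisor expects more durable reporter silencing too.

The first thing I need is the washout-day overlay, because persistence only compares memory when cells begin comparably silenced. The native locus can't vouch for that. In fission yeast, low glucose and git3Δ lower the anti-silencing factor Epe1 and increase boundary spreading, yet weaken a tethered reporter's silencing before release. That evidence is narrow and may not carry over to mouse cells, so I have to look.

I'll fix an off gate at the 99th percentile of reporter-free cells, then compare whole distributions with silenced rich-medium cells and never-silenced controls.

If the baselines match, retention is the final off fraction divided by the initial off fraction. I'll plot it against doublings as well as days, since slow growth can pass for persistence.

If the restricted cells start brighter, I'll report an initial silencing defect and leave memory unresolved. Dividing wouldn't give them the same chromatin. Should they contain a distinct off population, I could sort it before washout, check H3K9 methylation by ChIP, and follow it with and without doxycycline, drawing conclusions only about that subset.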